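What is really in the difference between "with blocker" and "without"?

Microbiologists add catalase to honey to destroy peroxide, and attribute the lost antibacterial activity to it. Catalase can also weaken another ingredient, methylglyoxal, possibly by binding it, so the share assigned to peroxide comes out too large.

In binding assays, excess unlabelled antibody fragment supposedly displaces only receptor-bound label. With a cell-penetrating peptide on the labelled fragment, it can reduce binding to nominally receptor-free cells too, possibly by competing for nonspecific contacts. Specific binding is overstated.

Both subtractions bundle two effects under one name.

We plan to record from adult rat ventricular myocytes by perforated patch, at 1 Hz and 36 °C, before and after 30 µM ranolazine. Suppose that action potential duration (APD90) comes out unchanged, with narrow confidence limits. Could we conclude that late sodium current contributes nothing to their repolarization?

This difference also contains everything the blocker touches. Unlike methylglyoxal or nonspecific binding, however, a repolarizing current opposes the intended target, so inhibiting both could yield a false zero.

In mouse ventricular myocytes, this dose actually prolongs APD90 despite inhibiting late current, presumably through currents other than IKr, a known off-target that mice barely use. The more selective eleclazine shortens it even in wild-type cells. For rats, cancellation is a suspicion. With no identified second target to control for, change the blocker:

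1. Repeat with 10 µM eleclazine and time-matched vehicle.
2. Confirm by voltage clamp that both drugs inhibit late current.
3. If only eleclazine shortens APD90, infer that late current probably contributes and that ranolazine masks this.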